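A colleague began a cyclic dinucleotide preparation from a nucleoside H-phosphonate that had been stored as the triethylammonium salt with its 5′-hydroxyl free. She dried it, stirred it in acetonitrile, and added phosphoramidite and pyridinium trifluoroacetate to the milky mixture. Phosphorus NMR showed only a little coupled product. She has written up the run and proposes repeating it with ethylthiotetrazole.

The milky mixture deserves attention before the activator does. Much of the H-phosphonate was probably never in solution, and a different activator would leave that unchanged. By starting from detritylated material, she bypassed the acid and pyridine sequence, which can also make these salts dissolve.

She should restore it, after confirming that her protecting groups will survive. For each millimole of salt, she needs 12 mL of dichloromethane, 10 mmol of water and 12 mL of 6% dichloroacetic acid in dichloromethane. Ten minutes of stirring is followed by 18 mmol of pyridine, evaporation and three co-evaporations with anhydrous acetonitrile. The residue must stay crude, because purification could restore the triethylammonium form or remove pyridinium dichloroacetate, the likely activator.

Once it dissolves in dry acetonitrile at about 0.4 M, she can add 1.3 equivalents of amidite solution, diluting to about 0.1 M, and stir for 10 minutes without added activator. The size of the benefit is not established, so she should confirm a phosphite triester signal near 140 ppm before oxidizing.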